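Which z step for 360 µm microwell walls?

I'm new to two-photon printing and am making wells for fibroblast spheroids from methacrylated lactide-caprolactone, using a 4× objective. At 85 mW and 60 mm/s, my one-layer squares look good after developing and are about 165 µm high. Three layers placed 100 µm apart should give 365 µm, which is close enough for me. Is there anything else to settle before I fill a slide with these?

Yes, check that a stack survives your developer. Your sum describes the geometry, but walls with that much overlap can still emerge low or twisted, or be gone altogether. With this sort of setup, expect a usable step of a few tens of micrometres, around a fifth of your layer height. The suspected reason is that only the middle of each layer crosslinks well. Evidence across setups is thin, so test yours.

Spend the first slide on 100 × 100 × 360 µm blocks. Try z steps of 5 µm and then 10 through 100 µm in tens, at a few powers and speeds, with the same hatching and glass preparation as the wells. Develop normally and measure from the side. Plot height/360 µm against step, marking any damaged blocks. You want the biggest step that consistently gives clean blocks near 1. Going much finer risks overgrowth.

If wide steps fail, resist adding power or slowing down, since neither is likely to make them hold. Accept the extra layers and test a quicker scan, say 150 mm/s. Finally, compare one real well before and after developing.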